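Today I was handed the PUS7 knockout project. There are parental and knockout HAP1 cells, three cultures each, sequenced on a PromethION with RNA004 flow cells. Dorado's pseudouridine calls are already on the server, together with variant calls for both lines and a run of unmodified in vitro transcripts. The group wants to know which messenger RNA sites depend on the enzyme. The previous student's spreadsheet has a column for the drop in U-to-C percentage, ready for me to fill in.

I need to think before using that column. A drop in miscalls is only visible if the parental cells have miscalls to lose. With RNA004 they often barely do, even at fully modified sites. A real target could look unchanged, and neither the knockout design nor the PromethION's depth restores the signature.

So I will compare Dorado occupancies. I will drop variants in either line and require 20 valid reads per sample, counting only reference matches classified as modified or canonical. I will leave Cs out, as they could be variants or alignment errors.

For each sample, I need modified/valid minus the false-positive rate of the site's centred 9-mer. That rate comes from the unmodified run, provided its model and thresholds match. I will keep sites reaching 20% in the parent, then see which fall in the knockout.

Agreement among cultures could reflect shared errors, so I will reserve high confidence for independently supported sites, ideally chemically mapped in HAP1. Other groups have had mixed results, and partial occupancies are unproven. I should test leading sites with matched modified and unmodified oligonucleotides.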